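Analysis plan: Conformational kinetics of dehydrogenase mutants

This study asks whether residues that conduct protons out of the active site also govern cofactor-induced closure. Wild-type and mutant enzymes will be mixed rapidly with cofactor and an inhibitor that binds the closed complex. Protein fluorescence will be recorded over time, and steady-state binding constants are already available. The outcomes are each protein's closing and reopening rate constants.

A step completed before an inhibitor binds has the same rate constants whichever inhibitor is used. Later first-order steps can differ, and they persist at saturation. One inhibitor's limiting rate could therefore report a mutant's impaired proton transfer, however well the curves fit.

The primary analysis will compare three inhibitors: one that deprotonates and forms an adduct, one that only deprotonates, and one already ionized. Cofactor (A) and inhibitor (L) will both be varied, and rates fitted to k_obs = k_lim[A][L]/(K_ia·K_L + K_A[L] + K_L[A] + [A][L]).

We will express k_lim and k_lim/K_A relative to wild type. A large reduction unique to one inhibitor will be provisionally assigned to its chemistry and checked against proton-release kinetics. If the inhibitors agree, the single-inhibitor assay will be accepted.

Both outcomes will be estimated from the fastest inhibitor's complete time courses by global numerical fitting, with species-specific fluorescence factors. Models will be rejected if closure must differ greatly between inhibitors, and implied dissociation constants will be checked against steady-state values. Estimates will be labeled conditional on the assumed binding order and on sufficiently fast capture.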